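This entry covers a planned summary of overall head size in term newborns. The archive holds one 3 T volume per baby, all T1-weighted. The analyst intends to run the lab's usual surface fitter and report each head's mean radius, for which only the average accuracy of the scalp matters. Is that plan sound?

A fitted scalp arises when software adjusts a mesh to the edge between bright tissue and dark air. In newborns, supplying T2 as well can add large local errors relative to T1 tracings. This archive contains no T2, so that penalty cannot occur.

1. Reject scans in which the scalp is cropped or distorted by motion or haematoma, because these would misrepresent head size.
2. Fit every T1 with identical settings, so that differences between babies do not reflect processing choices.
3. View each mesh over its image in three planes, to catch outright failures.
4. Find the mesh's centre and average the distances from it to the surface, using the same anatomical lower boundary each time. This keeps varying amounts of neck out of the result.
5. Report only that average, because a T1-only fit can still have isolated bad patches. Automatic thresholding of T1 can shrink the worst errors, but it offers no gain in mean accuracy.

T1-only fitting suits this purpose, so approve the plan as written.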